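How can tissue containing germ cells stain as empty? In my reading on hybrid fruit flies, the usual antibody binds the marker Vasa from one parent species only. Young germ cells can express just the other parent's version detectably, and so get scored as lost. What I take from this is that a difference in form can pass for disappearance.

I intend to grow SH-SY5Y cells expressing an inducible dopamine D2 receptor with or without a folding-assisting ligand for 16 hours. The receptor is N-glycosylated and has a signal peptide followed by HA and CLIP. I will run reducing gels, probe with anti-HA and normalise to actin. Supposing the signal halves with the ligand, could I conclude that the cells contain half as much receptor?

My treatment may move the target between forms, and I have only one way of seeing it. Anything moved into an unrecognised form would seem destroyed. Mature receptor might be my equivalent of the other parent's Vasa, in which case better maturation could halve the signal with no receptor lost.

So I could not conclude that yet. Anti-HA can overlook the main, N-glycosylated form of an M3 receptor with this tag arrangement, even denatured. Unlike the fly case, that has no established explanation, and I can only suspect it for D2.

I will compare anti-HA with anti-SNAP/CLIP on the same lysates, including parental cells and a culture given about 6 µM tunicamycin throughout induction. On the anti-SNAP/CLIP blot, tunicamycin should identify the mature band by replacing it with a faster one. I will report the mature fraction, and claim loss only if mature plus immature signal, divided by actin, falls.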